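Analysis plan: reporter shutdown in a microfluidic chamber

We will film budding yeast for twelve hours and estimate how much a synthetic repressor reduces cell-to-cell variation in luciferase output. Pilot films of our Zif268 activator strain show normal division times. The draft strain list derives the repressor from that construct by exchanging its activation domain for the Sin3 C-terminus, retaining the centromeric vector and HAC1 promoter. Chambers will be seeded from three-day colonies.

We will amend the strain list to use TetR, with four tet operators in the reporter promoter. The pilot films cannot establish repressor tolerance. Zif268 joined to Sin3's C-terminus or Tup1 may yield nothing to seed, even at this moderate expression, probably because its short site directs silencing to essential genes. Both domains allow normal colonies on TetR, which has a much longer operator, and we will choose Tup1 for its stronger repression. Because the supporting evidence is only qualitative, we will verify growth against empty vector before imaging.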